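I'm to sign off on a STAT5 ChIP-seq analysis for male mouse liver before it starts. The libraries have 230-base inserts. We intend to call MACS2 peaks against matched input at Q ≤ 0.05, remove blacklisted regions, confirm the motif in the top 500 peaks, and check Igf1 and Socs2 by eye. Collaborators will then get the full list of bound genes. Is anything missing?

A reference sample decides what gets onto this list, yet we only inspect the best entries. When a reference sets the bar too low, the damage is among the marginal entries, while the best look as good as ever.

Igf1 and the top 500 could therefore pass even if the input were multiplying our calls severalfold. Inputs can do that, probably by underestimating local ChIP background, though the evidence is slim. We'd be sending out a badly padded gene list.

I can't count the input as a safeguard until I've seen what it adds. I'll run with and without it at `--nomodel --extsize 230 -q 0.05`, filtering identically. The input-only peaks get their own inspection, for summit-to-flank coverage and STAT motif frequency against matched random regions. If they hold up, I'll keep them. If most are flat and motif-poor, I'll send the no-control list, cleared of obvious input pileups, with the counts from both runs.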